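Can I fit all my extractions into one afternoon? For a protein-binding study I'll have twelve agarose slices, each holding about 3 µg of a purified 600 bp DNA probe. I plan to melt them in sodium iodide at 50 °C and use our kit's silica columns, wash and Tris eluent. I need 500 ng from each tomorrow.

Best answer: Overloading is the common worry, but 3 µg is within an ordinary column's capacity.

Heating a sample and then expecting silica to release it can be risky. Protein treated this way binds but elutes poorly, possibly through oxidative crosslinking, unless about 1% thiol reductant goes in before melting. That would mean allowing time for recovery trials.

However, that problem needs protein in the slice, and yours contain purified DNA, which meets its protein only later. Iodide and silica are a standard way to recover it, and even a 50% yield would give you three times what you need.

Book the one afternoon. Melt all twelve together, bind, wash and elute as the kit directs, with no reductant, and measure the concentrations for tomorrow.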